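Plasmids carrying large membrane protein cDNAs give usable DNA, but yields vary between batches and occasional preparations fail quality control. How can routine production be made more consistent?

The likeliest cause is that leaky expression of the insert slows the bacteria, so cells that lose or mutate the plasmid take over to a different extent in each culture. The best remedy is to start every batch from the same verified material and keep growth short and cool.

Keep a sequenced master DNA stock and transform it fresh into NEB Stable or Stbl3, or streak from single-use glycerol aliquots. Grow at 30 °C and pick several small or medium colonies, since the largest often carry deletions. Digest a miniprep from each starter, dilute a good one about 1:500 into LB in a flask no more than one-fifth full, and harvest at a consistent density before saturation. Never subculture from a previous production run. For ampicillin-resistant plasmids, use 100 µg/mL carbenicillin and resuspend the starter in fresh medium to remove accumulated beta-lactamase.

The other common cause is the purification itself. Weigh pellets and scale the buffers to match, because overloading reduces both yield and purity. Mix gently, limit alkaline lysis to five minutes, and include any recommended extra wash for Stbl3, which retains endonuclease I.

To tell these apart, save 2 mL of each culture at harvest for a miniprep. A good miniprep with a poor large prep points to purification. Low yield from both suggests plasmid loss or low copy number, while altered bands mean rearrangement. Check each batch by fluorometric quantification, an uncut gel lane and a diagnostic digest, and use whole-plasmid sequencing before important experiments, since digests miss point mutations.

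If one construct keeps failing, move it to a copy-reducing strain such as CopyCutter EPI400 or a lower-copy backbone, and accept growing more volume. For mammalian expression, an intron that interrupts the toxic reading frame can be a lasting fix. For a sodium channel gene that still rearranges, resynthesis with synonymous codons as different from native as possible may help, since standard codon optimization can leave the troublesome sequences in place. When a batch does pass, aliquot it and store it at −20 °C, as one good preparation can cover months of work.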